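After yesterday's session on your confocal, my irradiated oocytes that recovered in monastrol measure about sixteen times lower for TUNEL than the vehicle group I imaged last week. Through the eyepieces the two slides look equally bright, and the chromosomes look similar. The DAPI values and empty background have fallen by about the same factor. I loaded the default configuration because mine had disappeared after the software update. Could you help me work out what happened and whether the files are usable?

This is almost certainly a bit-depth change, and your files are probably usable. The 12-bit and 16-bit scales differ sixteenfold, as do 8-bit and 12-bit, which would explain why TUNEL, DAPI and background all fell together.

1. Open an original file from each session in Fiji using Bio-Formats and display the metadata. Check the acquisition bit depth, since 12-bit data are often stored in 16-bit files.
2. Compare laser power, gain, offset, pinhole, objective, pixel size, dwell time, detection windows and averaging or accumulation. The default may have changed these too, and losing sixteenfold accumulation could produce the same drop.
3. If only bit depth differs, convert copies to 32-bit, multiply yesterday's values by 16, subtract background and remeasure. Adjust any fixed thresholds, and check that the background isn't clipped at zero or the chromosomes saturated.
4. If other settings differ, reimage both slides together. Dividing by DAPI gives a rough check, but won't correct changes specific to one channel.

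Nothing here yet suggests a monastrol effect. Because each treatment was imaged on a different day, I'd reimage both in one session for the final figure anyway, keeping the slides cold and dark until then. You can usually recover your configuration by opening last week's raw file in the acquisition software and reusing its settings. Save a copy off the microscope computer.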